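A needle prick is enough to activate neurons in a mouse's amygdala. I've been reading how this complicates tagging the cells that respond to formalin pain: give the tagging drug early, and even saline-injected controls are well labelled. Waiting about five hours lets the needle's effect fade.

Immunologists have a related problem with a supposedly inactive DNA strand, the control for a receptor blocker. At high doses it dampens cytokine release itself, making the blocker look weak. Both controls do some of the treatment's work, and so shrink the difference.

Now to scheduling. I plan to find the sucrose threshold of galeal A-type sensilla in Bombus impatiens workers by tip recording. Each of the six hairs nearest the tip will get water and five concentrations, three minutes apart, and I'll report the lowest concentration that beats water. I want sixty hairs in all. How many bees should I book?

Before dividing by six, I should ask whether my zero is a stimulus. If it is, subtracting it takes away real signal. Water could be my needle prick: in B. terrestris, hairs 4–6 fire more to it than hairs 1–3, and those spikes can't be sorted from the main sugar neuron's. Worse, dissolved sugars can suppress that firing, so subtraction or an additive position term would remove spikes that are no longer there. My threshold could come out high, however many bees I used.

For B. impatiens this is only a suspicion, so the first booking is a pilot, with water on all six positions and a lactose series to see whether the background falls. I'll fix the quiet positions before looking at sucrose. If the pattern carries over, I'll use hairs 1–3 in every bee and book twenty, with hairs nested within bees in the analysis.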